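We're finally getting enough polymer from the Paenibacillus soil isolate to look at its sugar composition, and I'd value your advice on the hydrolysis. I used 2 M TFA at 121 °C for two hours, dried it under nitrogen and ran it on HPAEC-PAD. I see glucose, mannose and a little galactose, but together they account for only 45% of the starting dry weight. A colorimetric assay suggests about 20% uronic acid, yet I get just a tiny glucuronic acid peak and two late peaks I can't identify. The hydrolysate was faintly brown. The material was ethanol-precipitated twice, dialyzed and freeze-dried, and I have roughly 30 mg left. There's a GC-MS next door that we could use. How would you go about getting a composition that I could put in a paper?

I'd switch to methanolysis and use the GC-MS. Uronic acid linkages resist TFA, so your late peaks are probably aldobiouronic acids, which also trap neutral sugars.

Heat thoroughly dried 0.5 mg triplicates in 1 M methanolic HCl at 80 °C for 16 hours, with inositol as internal standard. Re-N-acetylate, trimethylsilylate and quantify against identically treated standards, including uronic acids and amino sugars. Alternatively, follow methanolysis with 2 M TFA at 121 °C for an hour and use HPAEC.

Browning could mean destroyed fructose, since Paenibacillus often makes levan on sucrose. Check by HPAEC after 0.1 M TFA at 80 °C for an hour.

Report mole percentages and mass recovery, measuring moisture, ash and protein to explain any shortfall. If uronic acid stays low, carboxyl-reduce 5 mg before hydrolysis.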